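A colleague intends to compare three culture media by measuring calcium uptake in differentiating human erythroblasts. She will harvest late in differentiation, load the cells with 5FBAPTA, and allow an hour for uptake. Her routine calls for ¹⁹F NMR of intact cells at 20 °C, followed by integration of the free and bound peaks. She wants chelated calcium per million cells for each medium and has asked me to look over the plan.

In mature human red cells, calcium entry gives 5FBAPTA a broad third resonance near 7.3 ppm, which appears at 37 °C but not at 20 °C. Leaving it out loses about a third of the calcium-dependent signal in warm lysates. Erythroblasts might behave similarly, and her planned spectra would not tell her. If the peak comes from calcium complex attached to hemoglobin, media that yield different hemoglobin contents could also yield different shares of it.

My main request is a preliminary check. She should record one washed, partly calcium-loaded erythroblast lysate at both temperatures, using an intensity reference and enough scans for similarly high signal-to-noise ratios. The sign to look for is a broad peak that increases the bound fraction on warming and grows when a little calcium is added.

Unless that shows the usual pair to be sufficient, her routine should change as follows.

1. After uptake, remove any gel and wash with calcium-free saline to reduce the external complex near 5.5 ppm. Count the cells.
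2. Freeze and thaw them. In red cells this about doubles the signal-to-noise ratio.
3. Acquire fully relaxed spectra at 37 °C, choosing a baseline that preserves broad features.
4. Integrate F at 0 ppm, B near 5.9 ppm and P near 7.3 ppm, and calculate the bound fraction as (B + P)/(F + B + P).
5. Determine total chelator by adding a known quantity of its potassium salt. Multiply by the fraction and divide by cell number.

Assigning P to the bound pool is a practical choice whose advantage in accuracy remains uncertain, so she should tabulate the individual areas too. The red cell proportion gives her no sound basis for rescaling cool spectra of intact erythroblasts.

I recommend running the temperature check first and budgeting for warm lysates from all three media and their matched controls.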